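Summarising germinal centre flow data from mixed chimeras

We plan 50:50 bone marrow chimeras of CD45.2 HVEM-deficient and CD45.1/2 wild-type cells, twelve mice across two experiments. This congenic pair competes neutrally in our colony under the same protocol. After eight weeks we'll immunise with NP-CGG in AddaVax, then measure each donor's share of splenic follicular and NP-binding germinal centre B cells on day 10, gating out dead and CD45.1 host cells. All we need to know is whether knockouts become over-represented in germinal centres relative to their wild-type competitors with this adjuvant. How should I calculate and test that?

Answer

Your comparison needs a baseline, and the injected 50:50 ratio may not be what each mouse ends up with. Engraftment varies, and HVEM loss could affect B cell numbers before immunisation. Follicular B cells from the same spleen absorb both effects, because they represent the pool from which germinal centre cells were recruited. Too few leave that pool by day 10 to shift its composition appreciably.

Surviving host cells could distort a percentage of all B cells, but yours carry only CD45.1 and are distinguishable from both donors. Once they are gated out, a ratio of knockout to wild-type events is independent of how many remain. An effect of the congenic markers themselves could mimic a genotype effect, but you have already established neutral competition under this protocol, so another control cohort would add little.

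The NP gate leaves out carrier-specific cells and some weak binders, so the answer applies to the NP-binding response. Both donors pass through the same gate in the same tube, and that response is a reasonable readout for your question. Likewise, enrichment could arise from better entry, faster expansion or less departure as plasma and memory cells. Those would need separating for a mechanism, but each produces real over-representation, which is all you are asking about.

For each mouse, then, divide the knockout to wild-type ratio in NP-binding germinal centre cells by the same ratio in follicular cells, and take log2. Zero means no advantage, and one means a doubling of the ratio. Fit those twelve values with experiment as a blocking factor and test, two-sided, whether the mean across experiments differs from zero. This is essentially a paired t-test on log ratios. Plot every mouse, marked by experiment, and report the back-transformed mean with its 95 percent confidence interval. If that interval lies wholly above one, you can conclude with good confidence that knockouts are over-represented with AddaVax.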